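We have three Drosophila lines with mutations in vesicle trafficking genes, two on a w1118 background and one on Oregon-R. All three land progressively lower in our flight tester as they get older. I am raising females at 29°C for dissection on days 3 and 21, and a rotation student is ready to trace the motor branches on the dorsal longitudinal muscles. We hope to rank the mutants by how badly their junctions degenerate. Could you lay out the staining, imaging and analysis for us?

Base the ranking on the share of boutons that keep their synaptic proteins. Anti-HRP shows membrane even where synapses have deteriorated, and poorly flying mutants often have unchanged or longer arbors with age. A ranking by branch loss could put your worst line among the healthiest.

1. Dissect all three mutants and both background strains at each age. Stain together for HRP, presynaptic Synapsin and postsynaptic dPak, leaving the primary antibodies on for 48 hours at 4°C.

2. Sample an identical volume each time, since a deeper stack captures more neurite. Take thirty 1 µm slices from the anterior surface of fiber D, in the same region, at 63× with 2.5× zoom.

3. Have your student trace branches and mark boutons with only HRP displayed. Choosing boutons by Synapsin would discard the very ones you need to detect.

4. Fix a threshold for each marker from day 3 controls. For each animal, calculate 100 × positive boutons / all boutons, separately for Synapsin and dPak. These are your main results.

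5. Calculate density as 1,000 × boutons / length in µm, and show raw counts beside it. Longer branches lower density even when no bouton disappears.

6. Test a genotype-by-age interaction for each mutant against its own background, and rank by the excess marker loss, with confidence intervals. Use two-sided tests for length. A control strain can itself lengthen and lose density, leaving the markers to distinguish it from the mutant.

7. Measure flight at both ages. Excess marker loss supports a maintenance defect, but it can occur without a clear flight defect and does not prove that transmission has failed.

The expectation of growth rests on small samples and single alleles, so run a pilot to learn the direction and size of the changes in your stocks. If the arbors do grow, describe compensatory sprouting only as an untested possibility.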